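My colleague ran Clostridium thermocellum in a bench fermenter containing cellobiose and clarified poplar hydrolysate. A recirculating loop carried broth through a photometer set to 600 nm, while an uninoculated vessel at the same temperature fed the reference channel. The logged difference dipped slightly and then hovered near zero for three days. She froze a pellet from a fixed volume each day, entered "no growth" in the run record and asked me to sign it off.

I would hold that entry. The reference channel removes the starting color and any drift caused by heat or time, but it cannot follow changes caused by cells. C. thermocellum can lighten poplar hydrolysate, so the photometer logs turbidity gained minus color lost. A level trace could conceal modest growth, and the dip need not mean lysis. Logging continuously does nothing to separate the two contributions.

For now, the record should say that OD600 showed no net increase and that growth is unresolved because the medium may have faded. The quickest way forward is to assay protein in the saved pellets, provided they were washed before freezing, and compare later days with the first. Otherwise, she should repeat the run as follows.

1. Draw replicate samples from both vessels just after inoculation and at each later time. Start a hydrolysate-free bottle to check the inoculum.
2. Read each mixed sample against water on a bench instrument.
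3. Centrifuge it and promptly read the clear supernatant at the same dilution and path length.
4. Calculate cell OD as the whole-sample reading minus its own supernatant reading. This is the essential step, and it applies at every time point.
5. Use the same difference in the reference vessel to detect precipitates. Reference supernatant minus culture supernatant estimates how much the log understates the cells.
6. Call growth if cell OD rises beyond replicate noise. Settle flat or marginal results with counts or washed-pellet protein. Sugar use and products offer support when expressed as changes from time zero, since the liquor already contains sugars and acetate.

The evidence for fading is qualitative, and the subtraction rests on optical principles, so she should check it against counts in her own broth. Even a confirmed negative would cover only those three days, as inhibited cultures can lag for over a week.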